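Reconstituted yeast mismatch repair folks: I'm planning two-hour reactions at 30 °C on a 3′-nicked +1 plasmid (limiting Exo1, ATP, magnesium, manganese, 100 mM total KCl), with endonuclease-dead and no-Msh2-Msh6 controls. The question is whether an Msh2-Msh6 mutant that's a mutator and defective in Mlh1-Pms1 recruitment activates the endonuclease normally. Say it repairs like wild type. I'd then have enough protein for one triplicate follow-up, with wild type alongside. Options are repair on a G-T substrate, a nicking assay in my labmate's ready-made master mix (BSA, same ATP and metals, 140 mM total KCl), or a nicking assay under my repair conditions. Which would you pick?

Wild-type repair after two hours would leave a lot of room for a defect. With Exo1 limiting, excision may set the yield, and a mutant that nicks several times more slowly could still supply enough entry points. A G-T substrate changes the mispair but keeps that bottleneck, so I'd spend the protein on measuring incision directly.

Matching your repair conditions is tempting because only the readout changes. But suppose both of your controls behave and the mutant looks normal again. Could that still mislead you? The endonuclease-dead control shows that repair needs Mlh1-Pms1 incision, which rules out a contaminating nuclease doing the job. The no-Msh2-Msh6 control shows that repair needs Msh2-Msh6 somewhere, but that complex also stimulates Exo1, which matters especially when Exo1 is scarce. Repair could therefore disappear without it even if nicking carried on.

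That is a real risk at 100 mM KCl with manganese present. Lower salt helps Mlh1-Pms1 bind DNA by itself, where loaded PCNA can activate it with less need for recruitment. It can also stabilise a weakened contact with Msh2-Msh6. Either effect would hide precisely the defect your mutant has, and a matched nicking assay would inherit the problem.

At 140 mM, incision should depend more strongly on recruitment, and the ionic strength is reasonable for a question about a cellular mutator. The ATP and metals are unchanged, and BSA is unlikely to do more than stabilise both proteins. The higher salt may reduce overall activity, but wild type alongside will show that. You do give up knowing whether any discrepancy with repair comes from the salt or the readout, but your question is whether activation is normal, and a deficit at 140 mM would show that it isn't.

I'd run the nicking assay in your labmate's mix, sampling while wild-type incision is still rising. Include a no-Msh2-Msh6 reaction, which costs none of your scarce protein. If wild type clearly exceeds that background, interpret the mutant against it. If it doesn't, treat the comparison as uninformative, however similar the two proteins look.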